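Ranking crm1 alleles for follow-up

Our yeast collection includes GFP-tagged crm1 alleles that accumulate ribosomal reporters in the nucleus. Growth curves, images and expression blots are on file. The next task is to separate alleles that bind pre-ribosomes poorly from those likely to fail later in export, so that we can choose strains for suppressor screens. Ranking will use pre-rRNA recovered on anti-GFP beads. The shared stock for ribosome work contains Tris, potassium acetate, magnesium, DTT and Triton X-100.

The bait here is an exportin, whereas the shared stock is meant for assembly factors. In that stock even wild-type Crm1 can lose all detectable pre-rRNA, making every allele look defective in binding.

1. Make 15 mM Na2HPO4, 10 mM NaH2PO4 (pH 7.2), 150 mM NaCl, 2 mM EDTA, 50 mM NaF and 0.1 mM sodium vanadate, with protease inhibitors. This step matters most. Follow the full formulation, because the decisive ingredient is unknown. EDTA does not prevent recovery, and Ran need not be added.
2. Chill growing cultures for five minutes with 0.1 mg/ml cycloheximide to arrest translation. Include tagged wild type and an untagged strain to define normal signal and background.
3. Disrupt cells in 20 mM HEPES (pH 7.5), 10 mM KCl, 2.5 mM MgCl2, 1 mM EGTA, 1 mM DTT and 0.1 mg/ml cycloheximide, then spin to remove debris.
4. Use 15 A260 units in 250 µl per strain so that inputs match, and save extra for input RNA. Add 500 µl of the phosphate buffer with RNase inhibitor, and NP-40 Alternative to 0.2% final.
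5. Capture on 25 µl of anti-GFP beads for two hours at 4°C. Give four washes in phosphate buffer with 0.2% NP-40 to remove unbound material.
6. Blot one fifth for bait, so that poor capture is not scored as poor binding. Isolate RNA from the rest.
7. Require wild type to enrich 35S, 27S and 20S before ranking anything. Bait without the known pre-40S and pre-60S cargoes means the assay is uninformative.
8. Run Pwp2-GFP alongside to check specificity. It should yield 35S and 23S, but no 20S, 27S or 25S.
9. On first use, divide a wild-type extract between the two complete buffers, since these conditions have only limited, qualitative support. Choose alleles on clear, repeatable differences.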